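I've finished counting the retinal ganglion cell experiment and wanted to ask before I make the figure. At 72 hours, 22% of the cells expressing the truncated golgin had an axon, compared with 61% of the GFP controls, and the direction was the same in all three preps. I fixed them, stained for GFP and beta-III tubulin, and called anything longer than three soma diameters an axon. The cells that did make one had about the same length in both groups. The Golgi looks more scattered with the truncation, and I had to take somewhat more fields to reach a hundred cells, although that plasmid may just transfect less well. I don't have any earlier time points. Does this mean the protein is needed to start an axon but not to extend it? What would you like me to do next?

Not yet. The difference is large and consistent, but I'd first check whether the truncation makes the cells sick. Dying neurons fragment their Golgi and lose axons, and cell loss would also explain the extra fields. A single time point can't distinguish never starting an axon from losing one. The similar lengths don't establish normal extension either, because those cells may be the weakest expressers.

Start with your existing slides. Compare GFP-positive neurons per field, score condensed nuclei (adding DAPI if needed), and look for beaded axon remnants. Check whether the axon-bearing cells are dimmer, and whether axons are still missing among healthy-looking cells.

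Then run three preps, fixing at 24, 48 and 72 hours, staining for cleaved caspase-3 and counting blind over a fixed area. Low but stable numbers suggest poor transfection, while a steeper decline than in controls suggests death. If so, halve the plasmid dose and score earlier. Follow some cells live on a gridded dish too. Healthy cells that never make an axon, while others elongate at normal speed, would support your idea. We'd still need a knockdown or knockout with rescue to say the protein is required, since a truncation can have effects of its own. Neurons may tolerate losing a Golgi protein better than days of expressing a fragment, so if yours is toxic, try a fluorescently marked CRISPR knockout for the longer experiments, staining to check that the protein is gone before axons start.

Do draft the figure, showing each prep's paired percentages and the length distributions, and describe it as fewer axon-bearing cells at 72 hours.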